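Material that still contains something reactive goes on changing until it is measured. Insect cells, for example, secrete the protein-trimming enzyme ACE2 perfectly well, but during culture it loses its purification tag, probably by trimming itself. Poor recovery then resembles failed expression, and inhibitors added at harvest come too late.

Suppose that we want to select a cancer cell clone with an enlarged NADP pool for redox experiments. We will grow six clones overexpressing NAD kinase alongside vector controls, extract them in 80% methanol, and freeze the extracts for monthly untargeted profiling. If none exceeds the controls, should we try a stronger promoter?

Here too, a long interval separates making a molecule from counting it, and anything destroyed meanwhile seems never to have been made. The freezer tube corresponds to the culture flask, and the cofactors to the tag. NADP+ and NADPH probably decay and interconvert in generic extracts, perhaps unequally between clones, so a good clone could be discarded.

Untargeted profiling can get even the direction of an NADP change wrong. Before recloning, see whether precursors and pentose phosphate intermediates agree with it, and then grow five fresh replicates. Because the loss is probably partly chemical, blocking one enzyme won't suffice. Extract in cold 40:40:20 acetonitrile:methanol:water with 0.1 M formic acid, neutralise after three minutes on ice, and quantify both forms by targeted LC-MS that day. Rank the clones by their summed amounts per unit protein.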